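Dear student,

A greasy inhibitor can need roughly thirty times the dose when its target transporter sits in short, saturated lipids instead of native-like ones. It must travel through the membrane, and possibly enters the artificial one poorly. The protein works in both, so nothing warns you. In general, a weak response may reflect the route as much as the target.

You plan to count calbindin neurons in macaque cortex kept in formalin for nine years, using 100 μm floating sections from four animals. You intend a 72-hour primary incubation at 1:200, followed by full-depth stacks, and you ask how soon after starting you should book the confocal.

That date depends on a journey too. Your antibody corresponds to the inhibitor, and cross-linked cortex to the membrane. In long-fixed human brain, one incubation can leave the middle unlabeled, probably through slow diffusion or depletion. I suspect the same in macaque, which would make your counts too low.

You can't exchange your tissue as a biochemist exchanges lipids, but in human sections renewing the antibody often suffices, without retrieval or clearing. Allow 18–24 hours of ultraviolet exposure to lower autofluorescence, three 72-hour rounds of fresh primary at 1:200 and 4 °C, and two two-hour rounds of secondary. That puts your booking about eleven days out. Make that session a pilot, comparing one, two and three rounds on adjacent sections, and schedule the rest around the fewest that label evenly from face to face.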